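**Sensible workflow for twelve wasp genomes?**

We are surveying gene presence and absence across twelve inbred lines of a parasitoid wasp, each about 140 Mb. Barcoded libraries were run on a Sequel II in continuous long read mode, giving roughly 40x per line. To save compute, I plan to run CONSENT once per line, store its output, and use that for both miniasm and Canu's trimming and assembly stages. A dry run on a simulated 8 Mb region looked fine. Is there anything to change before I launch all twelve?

**Best answer**

Give the Canu branch raw subreads and let it correct them itself. Substituting CONSENT on genomes this large can shrink NGA50 by well over tenfold and leave out roughly a third of the sequence, however good the miniasm branch looks. In your survey, that missing sequence would be scored as missing genes.

Your dry run cannot settle this. Small targets can conceal the incompatibility, and simulated reads can flatter Canu enough to reverse the assembler ranking.

Take one line's full set of real reads and build three assemblies:

1. Run all of Canu from raw reads.
2. Run CONSENT and then miniasm.
3. Run miniasm on raw reads, because correcting first sometimes breaks up its contigs as well.

Polish them, then compare base accuracy and contiguity, including NGA50 and misassemblies if you have a reference. Check that total length and sequence in contigs above 50 kb are both near 140 Mb. Apply the best pipeline to all twelve lines. The evidence behind this warning is limited, and this pilot will show what holds for your wasps.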